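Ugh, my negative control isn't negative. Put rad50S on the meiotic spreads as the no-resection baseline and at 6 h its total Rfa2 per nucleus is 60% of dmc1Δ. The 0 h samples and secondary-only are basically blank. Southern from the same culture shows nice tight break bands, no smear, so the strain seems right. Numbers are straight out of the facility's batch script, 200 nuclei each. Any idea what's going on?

My best bet is that your strain is fine and the script is counting Rfa2 clumps. RPA can form large aggregates in DAPI-poor parts of meiotic spreads, even in rad50S, so total intensity isn't a safe measure of resection. Diffuse haze can add to it. Your blanks don't exclude either, since secondary-only tests just the secondary, and 0 h nuclei miss anything that develops during meiosis.

The quickest check is to open about twenty raw nuclei per strain with identical display settings and DAPI and the script's masks overlaid. If rad50S shows clumps or haze while dmc1Δ has distinct foci, it's the measurement. Background subtraction won't remove clumps, so ask the facility for a chromatin mask that leaves DAPI-poor holes unfilled. Define clumps by large area and low DAPI, applying cutoffs from rad50S to all strains. Keep those nuclei, score their clumps separately, and report the number and background-subtracted intensity of the remaining foci and tracks. Have them check for per-image rescaling and saturated dmc1Δ pixels too, since either would compress the difference. Saturation means reimaging at a shorter exposure.

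If rad50S has many real foci, the next suspect is replication in cells that entered meiosis late. That usually gives a bright subpopulation, so plot the individual nuclei. Check S phase by flow cytometry if you saved cells, and costain for Zip1 so you can score only prophase nuclei. A little resection in rad50S is possible, but your tight bands make it a poor explanation for 60%.

Next time, spread spo11-Y135F or spo11Δ alongside, also at 6 h. That gives you the baseline for break-independent RPA at the right stage, but keep rad50S too, since clumps might require breaks. If the two match after masking, subtract that level and carry on. If rad50S is clearly higher, test the spo11 rad50S double to see whether the excess really depends on meiotic breaks. Set the exposure on dmc1Δ and stain everything together.

I wouldn't subtract the current 60%, because clumping can differ between strains. Masking isn't a validated resection assay, so check that it brings rad50S near baseline. Measure resection by Southern or restriction-protection qPCR, and use the spreads as supporting evidence if they pass that check.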